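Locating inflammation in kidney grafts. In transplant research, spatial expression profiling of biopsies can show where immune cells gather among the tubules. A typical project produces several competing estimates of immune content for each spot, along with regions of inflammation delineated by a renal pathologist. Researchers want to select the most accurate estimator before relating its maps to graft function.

Tissue outside the delineated regions is unverified, since complete infiltrates can escape annotation. Scoring it as uninflamed handicaps any estimator that detects them. First arrange a masked rereading of three sets of spot-sized images: unannotated spots that any estimator scores highly, a random set of equal size, and annotated spots. An independent pathologist grades them in mixed order. Omissions are indicated when the first set exceeds the second and resembles the third. Where an estimator itself uses the histology image, confirm with a separate marker stain, because reader and software may share mistakes.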